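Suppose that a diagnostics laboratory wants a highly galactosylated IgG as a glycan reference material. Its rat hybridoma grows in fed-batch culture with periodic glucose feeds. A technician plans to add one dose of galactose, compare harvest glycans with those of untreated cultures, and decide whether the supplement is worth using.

Would an unchanged profile rule galactose out?

No. In CHO cultures, galactose can do little on top of full glucose, yet work when it replaces much of that glucose. The reason is unknown.

Must this hybridoma behave likewise?

No. Even CHO results differ between labs, so the technician should check directly.

What should the technician do?

Compare glycans and titer in replicated cultures given glucose alone, the single dose, or feeds with 83.3% of the glucose mass exchanged for galactose, plus twofold lower fractions. Abandon galactose only if neither regimen helps.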